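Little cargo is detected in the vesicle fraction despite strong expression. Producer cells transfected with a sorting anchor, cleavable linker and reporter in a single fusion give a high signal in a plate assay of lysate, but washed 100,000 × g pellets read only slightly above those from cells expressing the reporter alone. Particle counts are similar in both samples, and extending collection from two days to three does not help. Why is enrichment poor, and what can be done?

The likeliest cause is that the linker cleaves too early, separating the reporter from its anchor before it is sorted into vesicles. The freed reporter then loads passively, just like the control. A plate assay cannot reveal this because both forms give a signal, and longer collection does not change their proportions.

The quickest test is a reporter blot of lysate and pellet, ideally alongside a noncleavable version of the fusion. Mostly free reporter in the lysate, with good loading of the noncleavable version, confirms premature cleavage. The fix is a slower linker, such as an attenuated DnaB mini-intein, or one triggered after harvest, such as a photocleavable protein. An NS3 protease linker (TimeSTAMP) appears slow enough to use without its inhibitor asunaprevir, which can leave cargo tethered even after the vesicles are washed. A 2A peptide will not work because it separates the products during translation. If free reporter persists with the noncleavable version, remove the reporter's own start codon and shorten any protease-sensitive spacer.

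If the fusion is intact in cells but absent from pellets, the anchor is probably sorting poorly. Imaging may show retention in the endoplasmic reticulum or delivery to lysosomes. Try three- to fivefold less plasmid, move the cargo to the other terminus if topology allows, or switch to CD63, TSPAN2 or PTGFRN.

The third possibility is that the reporter faces outward, so that cleavage releases it into the medium. Strong supernatant signal relative to the control suggests this. Cargo must sit on a cytosolic end of the anchor to reach the lumen, where it should resist proteinase K unless detergent is added.

For the next attempt, compare cleavable, noncleavable and reporter-only constructs at 48 hours, expressing pellet signal per particle and relative to lysate. Keep the 10,000 × g pellet too, in case the anchor favors larger vesicles. With a luciferase, lyse samples in about 0.1% Triton X-100, since limited substrate access can hide luminal cargo. If the aim is only to label vesicles, the noncleavable fusion is all that is needed.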